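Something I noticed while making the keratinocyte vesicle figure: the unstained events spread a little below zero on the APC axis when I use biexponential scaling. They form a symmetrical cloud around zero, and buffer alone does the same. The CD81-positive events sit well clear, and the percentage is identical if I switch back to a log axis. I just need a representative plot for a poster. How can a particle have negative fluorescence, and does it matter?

Nothing is wrong, and your plot is fine for the poster. The particles don't have negative fluorescence. The cytometer continually estimates the background from stray light and electronics and subtracts it from each measurement. An unstained vesicle gives essentially no APC signal, so random noise leaves the result slightly above zero about half the time and slightly below it the rest. It's like a tared balance flickering either side of zero with nothing on the pan.

A symmetrical cloud that matches buffer alone is just what you'd expect, and means that any autofluorescence from your vesicles is too weak to measure in that channel. A log axis can't show zero or negative values, so it piles those events against the edge. Biexponential scaling is linear near zero and logarithmic further out, which lets you see the whole cloud. The underlying values are the same, and your CD81 gate is well clear of that region, so the percentage doesn't change.

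I'd use the biexponential version. Adjust the width of the linear region until the negatives form one compact cloud with nothing squashed against the edge, and keep a labelled tick at zero. Show the unstained and CD81-stained samples side by side with identical scaling and the same gate, and print the percentage on each. If the axis is shared with other panels, apply the same settings to those too. Leave the negative events in, since removing them would inflate your positive percentage.

A pseudocolour or density plot usually reads best from a distance, and exporting as PDF or SVG keeps the axes sharp at poster size. Label the axis "CD81-APC" and add "displayed on a biexponential scale" to the legend. If anyone asks about the values below zero, you can tell them it's normal measurement noise after baseline subtraction.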